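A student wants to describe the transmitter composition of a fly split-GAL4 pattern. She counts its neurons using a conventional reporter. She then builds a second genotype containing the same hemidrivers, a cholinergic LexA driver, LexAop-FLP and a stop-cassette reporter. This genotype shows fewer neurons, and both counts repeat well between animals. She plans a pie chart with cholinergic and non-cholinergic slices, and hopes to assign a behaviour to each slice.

Question 1. Can she obtain the slices by dividing and subtracting her counts?

Answer. She cannot, because both operations require every intersection cell to lie within the counted parent pattern. With a different genotype and reporter, many may lie outside it, enlarging the cholinergic slice at the expense of the other. A smaller count does not demonstrate nesting, and neither does good repeatability. Apparent subsets can add up to almost twice the whole, although the evidence is too narrow to predict the size or establish the cause in her line.

Question 2. How can she look for outside cells?

Answer. She should count the parent and all three major intersections (cholinergic, GABAergic and glutamatergic) under matched conditions, then sum the intersections. A surplus beyond counting error signals shared cells, outside cells or both. An equal total could still conceal extra cells offset by missed ones.

Next, she should use GABA staining to measure purity in the GABAergic intersection and overlap in the others. If classes that share no cells still exceed the parent, outside labelling is likely. Scaling a count by its purity cannot establish parent membership. She should also compare positions, projections and brightness, and test for leak by omitting FLP or one hemidriver.

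Question 3. What would justify the chart, and what can she say meanwhile?

Answer. The decisive measurement is transmitter identity within the parent genotype. For each animal, she divides the number of reporter cells carrying the marker by the number of all reporter cells. Subtraction is then valid too. Antibody staining suits GABA, while in situ hybridisation is worth considering for ChAT and VGlut, whose antibodies mark cell bodies poorly.

Meanwhile, she should omit the chart and present separate counts with genotypes, spreads and sample sizes. She should name the groups by their drivers and allow that outside cells may contribute to any behaviour.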